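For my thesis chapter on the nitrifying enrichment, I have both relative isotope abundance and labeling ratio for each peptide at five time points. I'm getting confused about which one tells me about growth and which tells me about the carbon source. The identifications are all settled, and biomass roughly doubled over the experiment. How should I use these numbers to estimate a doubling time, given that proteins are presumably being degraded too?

Labeling ratio (LR), the fraction of a peptide that is newly made, tells you about growth. Relative isotope abundance tells you about the carbon source, with values near your substrate's enrichment indicating direct assimilation.

For each peptide, fit -ln(1 - LR) against time, excluding any lag or plateau, then take the median slope per organism. Assuming steady exponential growth, that slope is growth rate plus degradation rate, so doubling time is ln(2)/(slope - degradation rate).

LR alone can't separate the two, so report ln(2)/slope as an apparent doubling time, a lower bound on the true one. Your biomass suggests a community doubling time of roughly the experiment's length, predicting a final LR near 0.5 without degradation. Any excess suggests turnover or a faster-growing population, which taxon-specific qPCR or cell counts would distinguish.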